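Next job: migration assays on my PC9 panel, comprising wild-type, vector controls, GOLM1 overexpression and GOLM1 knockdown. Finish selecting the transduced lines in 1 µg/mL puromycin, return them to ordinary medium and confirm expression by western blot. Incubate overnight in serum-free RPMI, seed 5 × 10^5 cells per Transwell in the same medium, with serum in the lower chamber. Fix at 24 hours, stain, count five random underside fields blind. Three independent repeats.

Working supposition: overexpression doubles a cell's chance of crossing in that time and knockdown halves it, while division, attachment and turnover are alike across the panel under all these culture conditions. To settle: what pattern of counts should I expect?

Consider a PC9 cell on its way to the filter. If transduced, it survives puromycin and then recovers in ordinary medium, so it carries little drug stress into the assay. Its integrated construct keeps working after selection ends. Overnight without serum, it slows its growth but should retain its altered GOLM1 level. It is then detached, settles in the insert, reattaches over the next few hours and senses serum coming through the pores.

By fixation, a cell remaining above the filter has spent roughly 40 hours with little serum. If one line died more readily, fewer of its cells would be available to cross, mimicking poor migration. Producing the proposed effects that way would require about twofold differences in survival. The working supposition makes turnover, attachment and division alike under these conditions, so any losses reduce all counts proportionally. Likewise, division after reaching the serum multiplies every line's count by a similar factor.

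The cell also has many neighbours. In a 6.5 mm insert, 5 × 10^5 cells would lie several layers deep, although a larger insert would be less crowded. That burden is shared across the panel, and the supposition already specifies the relative chance of crossing. Counts would be compressed mainly if the underside became too full to resolve individual cells. This is unlikely while only a small fraction crosses, and would be obvious on staining.

The expected pattern is therefore wild-type and vector controls about equal, overexpression about twice its control, and knockdown about half, giving 1 : 1 : 2 : 0.5. If controls average 100 cells per field after the upper surface is wiped, overexpression should give about 200 and knockdown about 50. Under the stated supposition, those differences reflect migration.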